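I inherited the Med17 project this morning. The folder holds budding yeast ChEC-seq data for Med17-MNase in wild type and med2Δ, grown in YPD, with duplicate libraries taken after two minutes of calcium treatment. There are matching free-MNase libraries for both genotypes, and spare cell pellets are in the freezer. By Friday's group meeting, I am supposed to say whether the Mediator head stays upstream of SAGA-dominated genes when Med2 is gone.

My denominator matters most. Deleting MED2 could raise free-MNase expression and cleavage, making retained Med17 look lost if I divide by that control. Counts per million won't necessarily rescue me.

I'll blot those pellets and overlay the scaled controls. If either shows a genotype difference, I'll use transcription end sites, which are open, should lack Mediator, and share their library's digestion. Each gene gets log2(signal 500 bp upstream of its start / signal in 500 bp centered on its end). Then I'll compare genotypes across the gene set. Free MNase gets its own panel, scored identically, where I need low, similar values.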